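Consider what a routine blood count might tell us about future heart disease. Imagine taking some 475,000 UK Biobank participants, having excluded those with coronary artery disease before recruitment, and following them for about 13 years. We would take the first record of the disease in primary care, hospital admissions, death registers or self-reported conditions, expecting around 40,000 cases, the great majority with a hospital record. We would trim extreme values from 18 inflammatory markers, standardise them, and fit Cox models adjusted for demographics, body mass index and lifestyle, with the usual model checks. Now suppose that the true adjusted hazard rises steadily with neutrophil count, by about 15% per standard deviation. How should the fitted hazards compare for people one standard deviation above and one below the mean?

We might first wonder whether self-reported diagnoses would blur the outcome, since some people mistake other chest complaints for coronary disease. To shift the estimate much, false reports would have to make up a sizeable share of cases or be strongly tied to neutrophil count. Here the great majority have a hospital record. Even if 5% of all cases were false and unrelated to the count, a hazard ratio of 1.15 would fall only to roughly 1.14, so we can set that aside.

With around 40,000 events, sampling error is also small, giving a 95% interval of roughly 0.01 either side of the ratio per standard deviation. Trimming the extremes should leave a steady slope essentially intact. Because the Cox model is linear in log hazard, each step multiplies the hazard by the same factor. Relative to the mean, we expect 1.15 at one standard deviation above and about 0.87 at one below. The fitted hazard should therefore be about 1.15² = 1.32 times as high, or roughly a third greater, in people with the higher count.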